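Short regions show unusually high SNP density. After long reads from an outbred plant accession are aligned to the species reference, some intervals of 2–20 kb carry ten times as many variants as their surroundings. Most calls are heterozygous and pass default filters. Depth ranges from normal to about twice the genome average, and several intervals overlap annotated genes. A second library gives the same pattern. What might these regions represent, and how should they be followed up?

These are most likely collapsed duplications: the accession carries copies that are missing from the reference, so their reads pile onto one locus and differences between copies appear heterozygous. Such reads have no correct placement, yet can reach mapping quality 60, so stricter mapping filters or a repeat-aware aligner are unlikely to help. Intervals with normal depth may instead be divergent haplotypes, as seen with introgressions and resistance genes. The second library argues against a preparation artifact, but would reproduce any mismapping.

The quickest test is to phase reads with WhatsHap and inspect a dozen intervals in IGV. In a diploid, three or more consistent haplotypes, raised depth, allele fractions near 0.25 or 0.33, or clipping at the boundaries indicate extra copies. Two haplotypes at normal depth, with reads continuing into unique flanks, support true allelic divergence. Balanced alleles alone prove little, because a homozygous duplication also gives fractions of 0.5.

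For unresolved or important intervals, assemble the reads, using hifiasm for HiFi data, and count the copies in each haplotype. If a cluster disappears when you drop reads belonging to the extra copies, mismapping caused it. Compare the sequence with repeat annotations and other assemblies of the species, since some annotated genes are really transposons. Digital PCR can settle copy number if the assembly is ambiguous.

Mask duplicated intervals in SNP analyses and report them as candidate copy number variants, while keeping confirmed divergent haplotypes. Flagging windows with both excess heterozygosity and over 1.5 times median depth is a useful starting screen for others.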